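## Glycolytic capacity without sugar

After respiration is blocked and monensin is added to raise ATP demand, cells given no sugar can show an apparent glycolytic capacity of about a sixth of the glucose value, despite standard corrections. The usual calculation counts this residual acidification, or floor, as glycolysis. Cells given only glutamine or pyruvate therefore score about 30% for flexibility to switch between oxidative and glycolytic ATP supply, although neither fuel feeds glycolysis. Glutamine wells read about zero before the drugs, so a clean baseline does not exclude the floor.

One untested explanation is overestimated or non-glycolytic acidification. Real glycolysis from leftover glycogen also remains possible.

## Measure the sugar-free floor

When measuring capacity with monensin, run wells given only 2 mM glutamine beside 10 mM glucose wells and cell-free blanks. Starve all for 25 minutes, then add fuel, 1 µM rotenone plus 1 µM myxothiazol, and finally 100 µM monensin.

If sugar-free wells then clearly exceed blanks, report the floor and recalculate as below. If they match blanks, with cells still attached and glucose wells responding, use the standard calculation. This control neither identifies the cause nor proves that all acid in glucose wells is glycolytic.

## Calculate with and without the floor

The first thing to try is reporting glycolytic capacity, total capacity and flexibility both with and without the floor. Subtraction is a sensitivity estimate, not a validated correction. Whether glucose wells contain the same signal is unknown, and removing real glycolysis would understate capacity.

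If a conclusion changes, compare lactate release with proton production over the same post-drug interval in both glucose and glutamine wells. Where acid clearly exceeds lactate, exclude the excess from those wells' capacity. About one lactate per proton supports real glycolysis, so keep that value. In sugar-free wells, such agreement suggests temporary glycolysis from stores.

## When the standard calculation holds

The floor is established in MCF7 breast cancer cells given glutamine or pyruvate under the conditions above. Other cells and protocols need their own sugar-free wells.

Use the standard calculation for oxidative ATP production, which relies on oxygen consumption, and for glucose-fed cells before the drugs. When glycolytic capacity exceeds ATP demand by much more than the floor, the conclusion that glycolysis can cover demand stands. When the margin is narrow or the absolute capacity matters, report both values and measure lactate before relying on either.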